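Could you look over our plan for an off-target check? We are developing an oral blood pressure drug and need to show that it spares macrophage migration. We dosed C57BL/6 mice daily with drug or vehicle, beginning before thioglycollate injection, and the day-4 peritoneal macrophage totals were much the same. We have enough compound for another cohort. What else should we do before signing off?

Those totals are what remains after days of cells coming and going. A drug that slowed both could look harmless.

Repeat the dosing, then split each group randomly on day 4 between 1.25 µg intraperitoneal LPS, which triggers exit, and PBS. Collect at four hours. Confirm a clear drop in drug-free mice, then test the drug-by-LPS interaction on log macrophage counts. A smaller proportional drop with drug suggests hindered departure.

Run transwells on macrophages unexposed to LPS in any case. Sign off only when both confidence intervals sit within your predefined equivalence limits.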